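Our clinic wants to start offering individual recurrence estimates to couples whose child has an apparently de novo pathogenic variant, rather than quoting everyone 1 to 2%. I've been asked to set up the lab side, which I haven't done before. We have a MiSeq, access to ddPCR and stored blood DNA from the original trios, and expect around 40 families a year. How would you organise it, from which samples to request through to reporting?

I'd build it around deep amplicon sequencing of several tissues, especially sperm, plus parent of origin testing.

1. Request semen from the father, blood, saliva and buccal swabs from both parents, and buccal swabs from the child. Stored blood is fine to start with. Confirm parentage, and arrange testing before another pregnancy.
2. Purify sperm by density gradient or selective somatic cell lysis, and extract with DTT, since routine lysis releases sperm DNA poorly.
3. Design a 150 to 250 bp amplicon per variant, avoiding SNPs under primers. Run triplicate high fidelity PCRs with about 50 ng each, three unrelated controls and blanks. Keep the child's DNA away from parental reactions, and use unique dual indexes.
4. Batch families every month or two on the MiSeq, aiming for at least 10,000 reads per replicate. Validate a detection limit around 0.5% using dilutions of the child's DNA. Use ddPCR for confirming positives, noisy sites or sensitivity nearer 0.1%.
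5. Phase the variant against a nearby informative SNP, trying existing trio reads first, then long range PCR with outsourced long read sequencing. Some families will remain unresolved.

I'd then report by category:

1. Confirmed postzygotic mosaicism in the child means negligible recurrence risk.
2. Paternal origin with negative sperm, the commonest outcome, means very low risk, bounded by your detection limit.
3. With positive sperm, the variant fraction approximates the risk per conception.
4. Maternal mosaicism means increased risk, but somatic levels cannot quantify it.
5. Maternal or unresolved origin with negative tissues leaves a low residual risk, because eggs cannot be sampled.

Expect only a handful of mosaic families each year. Every report should state the tissues tested and detection limit, never quote zero risk, and go through genetic counselling with prenatal testing still available. Validate the workflow as a whole under your accreditation, so each new variant needs only a short verification.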